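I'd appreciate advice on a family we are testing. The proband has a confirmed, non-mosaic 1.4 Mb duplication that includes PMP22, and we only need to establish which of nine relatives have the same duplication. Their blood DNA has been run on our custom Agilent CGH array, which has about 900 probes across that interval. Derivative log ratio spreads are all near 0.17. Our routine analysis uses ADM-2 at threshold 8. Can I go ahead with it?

Yes, your routine analysis suits this question. A high threshold causes trouble when the variants being sought cover only a handful of probes. Their scores often sit just above 6, so finding them takes permissive calling followed by a check on individual probe heights. Your duplication covers about 900 probes. Its expected score is roughly 0.58 × √900 / 0.17, or about 100, and the choice between 6 and 8 will make no difference to its detection.

Run all nine at threshold 8 with your normal centralization and GC correction, using the proband as a positive control if you have that array. In each relative, look for a gain with the familial boundaries and a mean log2 ratio near +0.58. View the region as you ordinarily would at sign-out, and confirm reportable results by your usual independent assay.

A flat profile across the interval on arrays of this quality is a sound negative. Word the report as a test for the familial duplication, since that is what you have assessed.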